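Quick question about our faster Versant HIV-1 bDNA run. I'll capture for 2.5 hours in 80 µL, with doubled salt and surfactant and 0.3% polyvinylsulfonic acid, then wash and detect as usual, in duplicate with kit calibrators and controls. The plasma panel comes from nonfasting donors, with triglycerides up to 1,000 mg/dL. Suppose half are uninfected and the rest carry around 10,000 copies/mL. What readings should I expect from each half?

The signal comes from RNA captured on the well and decorated with amplifiers and enzyme-labeled probes. Could lipid disturb that? It would have to block hybridization or remain to affect the light output. However, lysis diluent disperses lipoproteins, your extra surfactant should help, and the washes remove plasma components before substrate goes in. Triglycerides at 1,000 mg/dL are therefore unlikely to matter. The calibrators share your shorter capture, so a general change in signal is absorbed into the curve.

Expect the uninfected half to read at background, below the detection limit, and the infected half to read around 10,000 copies/mL (4 log10), within roughly twofold, regardless of triglyceride level.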